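The protein alpha-1-antitrypsin has one sulfur group that purification can leave free or capped. This probably explains why medium from blood cells treated with one product dampens an inflammatory signal, while another product at equal concentration does little. Matching an amount leaves a preparation's history unmatched.

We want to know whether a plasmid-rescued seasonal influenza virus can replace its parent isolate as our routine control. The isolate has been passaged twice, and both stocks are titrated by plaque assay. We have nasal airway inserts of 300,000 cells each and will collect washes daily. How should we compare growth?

These materials also reach a common specification by different routes, so anything left unmeasured may be credited to the named ingredient.

| Protein | Virus |
|---|---|
| Concentration | Infectious titer |
| Purification | Passage or rescue |
| Sulfur state, probably | Defective interfering particles, probably |

The direction comes from limited influenza evidence. A twice-passaged isolate can lag at a multiplicity of infection (MOI) of 0.01 or 0.1, yet keep pace at 0.001. The customary 0.01 could therefore make equivalent viruses look different.

Test all three MOIs, using 300, 3,000 and 30,000 infectious units, with at least three inserts per condition from one batch. Name 0.001 as primary beforehand, and treat a deficit confined to higher doses as a probable stock artifact.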